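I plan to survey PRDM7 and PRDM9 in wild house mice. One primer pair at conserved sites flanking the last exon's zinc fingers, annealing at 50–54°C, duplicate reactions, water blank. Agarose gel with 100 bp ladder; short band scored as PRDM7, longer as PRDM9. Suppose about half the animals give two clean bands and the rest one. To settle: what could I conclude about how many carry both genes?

Scoring by size depends on there being two genes to amplify, each with its own size range. PRDM7 arose by duplication of PRDM9 in the primate lineage, and house mice have only Prdm9. You may see Prdm7 listed as an alias for the mouse gene, but that does not indicate a second locus.

There is also a ready source of two bands. The Prdm9 zinc finger array is a highly variable minisatellite, with each finger encoded by 84 bp, and wild mice carry many alleles with different repeat numbers. An animal with 11 fingers on one chromosome and 14 on the other gives products 252 bp apart, which agarose resolves easily. Length heterozygosity in about half of wild animals is entirely plausible. Duplicate reactions would agree and the water blank would stay clean, because both products are real.

Your low annealing temperature could also allow nonspecific products, and repeats can slip during PCR. Those would more often give faint extras, ladders or a constant band across animals, so they are a less likely explanation for two clean bands in half the mice.

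You could not conclude that half carry both genes, and the expected number carrying PRDM7 is zero. The likeliest reading is that about half are heterozygous for Prdm9 array length. Animals with one band have two alleles of the same or similar length, or occasionally one that failed to amplify. They need not be homozygous in sequence, because arrays of equal length can encode different fingers.

I would recast this as a survey of Prdm9 allele diversity. Check that band sizes differ by multiples of about 84 bp, then excise and sequence both bands from several animals, including the non-repetitive flanks. Both should map to Prdm9 on chromosome 17.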